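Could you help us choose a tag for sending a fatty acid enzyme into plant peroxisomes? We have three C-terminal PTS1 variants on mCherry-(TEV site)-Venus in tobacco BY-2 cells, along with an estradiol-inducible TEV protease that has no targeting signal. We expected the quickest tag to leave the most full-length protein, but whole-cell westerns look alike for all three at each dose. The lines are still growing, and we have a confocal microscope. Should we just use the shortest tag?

Image where the mCherry ends up before you choose. A cut in the cytosol separates mCherry from the tag and strands it there, while a cut after import leaves it inside the peroxisome. Its position tells you which event came first.

Your westerns give identical fragments in both cases. Peroxisomes admit folded proteins with their partners, so the protease probably enters on the reporter and cuts inside. Matching bands could conceal something like a tenfold difference in import before cleavage, and neither lysis controls nor import mutants would exclude this.

1. Match reporter expression across the lines, and vary protease over about a hundredfold range. Include cells without protease.
2. Collect confocal stacks. Venus should be punctate throughout, and mCherry should be punctate without protease. Those puncta confirm targeting but do not establish speed.
3. Select one protease level, shared by all lines, at which both diffuse and punctate mCherry are measurable.
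4. Outline peroxisomes using Venus. After subtracting background, divide mean peroxisomal mCherry brightness by mean cytosolic brightness to obtain B. Keep the vacuole out of your cytosolic regions.
5. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v). Here v is the peroxisomal share of cell volume, leaving out the large vacuole. Use an estimate appropriate to your cells and medium.
6. Favour the highest f, treating it as approximate because small organelles blur and their volume varies.
7. Retest the winner on your enzyme, since residues preceding the signal affect import.

The evidence for this approach comes from budding yeast, and protease entry is inferred rather than directly shown. Check your ranking independently by tagging an enzyme whose substrate crosses the peroxisomal membrane poorly. At matched expression, the better tag should leave less cytosolic activity.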